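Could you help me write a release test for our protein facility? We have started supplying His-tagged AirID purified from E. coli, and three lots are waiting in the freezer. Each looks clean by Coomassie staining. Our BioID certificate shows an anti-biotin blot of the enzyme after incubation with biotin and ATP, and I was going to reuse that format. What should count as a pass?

Define a pass as enzyme-dependent labelling of a separate substrate. Your existing format would reject good lots, because unfused AirID lacks the detectable self-biotinylation seen with BioID and TurboID.

1. Confirm each lot's identity and position with anti-His.
2. Obtain an unbiotinylated AviTag protein that resolves clearly from AirID, which runs near 35 kDa plus its tag.
3. Incubate this substrate with each lot, biotin and ATP in a magnesium-containing buffer.
4. Run a matching tube without enzyme. This matters because substrate made in E. coli may already carry biotin added by the host's BirA.
5. Probe with anti-biotin, and pass lots that raise the substrate signal clearly above that control. If all fail, check the biotin and ATP before discarding anything.

Certify catalytic activity only, since ordinary BirA would also pass. Claiming proximity labelling requires a bait fusion, a known partner and specificity controls. Tell customers that a blank at the free enzyme's position is expected, although their own AirID–bait fusions may become biotinylated.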